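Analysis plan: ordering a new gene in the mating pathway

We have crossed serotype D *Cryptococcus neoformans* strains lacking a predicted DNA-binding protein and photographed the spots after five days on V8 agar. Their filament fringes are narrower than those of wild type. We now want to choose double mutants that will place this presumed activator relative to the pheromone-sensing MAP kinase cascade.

The choice of double mutants depends on the gene's direction of action, so we will establish that first. A cross lacking a repressor can filament by about 8 hours yet finish with a narrow fringe, which would put the wrong sign in our pathway.

We will mix partners equally, match counts across strains, and pilot a dilution at which cells lie apart but wild type still filaments. Mixtures will be spread by tilting slides thinly coated with V8 agar, then kept moist at 26°C under matched lighting. Ordinary spots and unmixed parents will run alongside.

At about 8–9, 18 and 44 hours, we will photograph similarly sparse interior fields at 100–200× and calculate filaments per microcolony. The first look must catch wild type with few or no filaments. Edges will be logged separately.

Earlier, more abundant filaments will mean repression, while later, fewer filaments will support activation. Double-mutant construction will wait for this call. Because the reversal has limited support and laboratories report mixed results, we will check that overexpression does the opposite.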